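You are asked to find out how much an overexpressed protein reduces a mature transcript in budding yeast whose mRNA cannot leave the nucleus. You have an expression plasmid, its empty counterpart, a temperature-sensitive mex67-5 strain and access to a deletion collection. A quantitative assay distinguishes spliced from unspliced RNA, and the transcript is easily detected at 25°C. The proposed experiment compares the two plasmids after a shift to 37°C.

Question 1. Why might this comparison miss a powerful repressor?

Trapped mRNA is exposed to the nuclear exosome. If degradation brings the empty-vector signal close to background, further reduction becomes invisible.

Question 2. How would you restore a measurable difference?

Put both plasmids into mex67-5 rrp6Δ to stabilise the retained RNA, keeping wild type and each single mutant as controls. Choose the harvest from a vector-only time course, with an hour as a first guess. Old cytoplasmic message should have mostly decayed, but the spliced signal must still be ample, and prolonged heat can deplete it even without Rrp6. Normalise to SCR1, compute 1 − construct/vector for matched samples, and compare with the pre-shift value.

Question 3. What would make you trust the answer?

Findings vary among laboratories, so verify the approach on your transcript. Deleting RRP6 should raise the blocked control, the unmodified regulator should lower it, and in situ hybridisation should show nuclear retention. If the control stays faint, another nuclease such as Rat1 may dominate, and a negative result tells you nothing.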